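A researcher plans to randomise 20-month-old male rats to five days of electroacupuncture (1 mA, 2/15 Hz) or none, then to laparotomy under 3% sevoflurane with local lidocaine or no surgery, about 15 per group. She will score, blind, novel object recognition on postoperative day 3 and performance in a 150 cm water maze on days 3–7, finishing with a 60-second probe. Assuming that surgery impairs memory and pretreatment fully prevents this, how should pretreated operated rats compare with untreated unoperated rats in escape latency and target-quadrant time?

Escape latency depends on swimming as well as memory, so the first question is whether operated rats have recovered physically by day 3. Sevoflurane and lidocaine clear within hours, against roughly 72 hours available, but abdominal soreness can last several days. At roughly 20 cm/s, a 6 m search takes 30 seconds, and swimming 10% slower adds about 3 seconds. That is small beside a likely between-animal spread of 10 seconds or more. A convincing false deficit would need slowing of roughly 25%, which is unlikely to persist after an uncomplicated laparotomy. Target-quadrant time on day 7 is less sensitive still, and swim speed and path length provide a direct check.

The second question is whether old rats perform so poorly that all groups look alike. Chance in a 60-second probe is 15 seconds. Twenty-month-old rats learn more slowly than young ones, but five days of training should bring controls to roughly 20–25 seconds, leaving room for impairment. The untreated operated group will show whether that room exists, while the pretreated unoperated group will reveal any independent benefit of electroacupuncture.

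Under the stated assumption, pretreated operated rats should perform about the same as untreated unoperated rats. Their escape latencies should fall along similar curves over days 3–7, with at most a small early lag, and their target-quadrant times should be similar and above chance. Both groups should escape sooner and spend longer in the target quadrant than untreated operated rats.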